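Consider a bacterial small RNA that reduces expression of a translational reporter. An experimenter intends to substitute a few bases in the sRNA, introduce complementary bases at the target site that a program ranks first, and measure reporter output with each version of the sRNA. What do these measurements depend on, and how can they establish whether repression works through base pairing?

Write the signal of reporter r with sRNA s as Y(r,s) = B(r)/F(r,s), where B is basal expression and F is fold repression. Target mutations can alter B, so measure it for every reporter with empty vector and calculate F(r,s) = Y(r,empty)/Y(r,s).

F depends on the duplexes that can form. The usual test assumes one site, so that one compensatory change moves all pairing from wild-type to mutant sRNA. Now let the same sRNA bases pair at two sites, and count the intact matches.

| Reporter | Wild-type sRNA | Mutant sRNA |
|---|---|---|
| Unaltered | Both | Neither |
| Top site changed | Second only | Top only |
| Second site changed | Top only | Second only |
| Both changed | Neither | Both |

Only the last row fully reverses the first. If one match is too weak for the mutant, single compensation fails, while the wild-type can retain some repression through its remaining match.

Failed single rescue with successful combined rescue is established for one overexpressed OxyS mutant on nusG translational reporters. The two-site model is its likely explanation, but the second edit might instead reverse misfolding caused by the first. In most other known multisite targets, either site reportedly suffices. The procedure therefore starts from a failed rescue.

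1. Confirm that the mutant sRNA accumulates, and redesign it if it does not.
2. Search nearby, including upstream of the ribosome-binding site, for another match to the segment that was mutated.
3. If one exists, build all four reporters in the table.
4. Measure each with empty vector, wild-type and mutant sRNA, and calculate F.
5. Look for an altered reporter with F above 1 only for the mutant, while the unaltered reporter has F above 1 only for wild-type.

Without such a switch, pairing is unresolved, so examine sRNA levels, leader folding and indirect regulation, and try another compensatory pair at the top site. With a switch in any altered reporter, leave the number of bound sites open and accept direct pairing.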